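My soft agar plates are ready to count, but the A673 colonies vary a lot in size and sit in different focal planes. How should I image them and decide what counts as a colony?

Image whole wells at low magnification on a stereomicroscope or flatbed scanner, where the depth of field captures most of the agar. For contrast, stain with MTT at about 0.5 mg/mL for two to four hours at 37°C. If colonies still blur, take 2× or 4× z-stacks at roughly 100 µm steps and make a minimum-intensity projection.

I would count colonies at least 100 µm across, or 50 µm if your controls are still small. Set the cutoff using control wells, then apply it to everything blind. In Fiji, calibrate the scale, threshold, apply Watershed and run Analyze Particles, with a minimum area of 7,850 µm² for 100 µm colonies.

Check a few wells by hand, exclude bubbles and cells growing on the plastic, and report size as well as number.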